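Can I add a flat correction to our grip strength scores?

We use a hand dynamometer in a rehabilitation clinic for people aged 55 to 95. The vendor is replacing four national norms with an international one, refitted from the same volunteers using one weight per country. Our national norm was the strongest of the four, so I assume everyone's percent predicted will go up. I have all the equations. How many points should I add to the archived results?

No single number is safe, and some patients may lose points. A constant country weight leaves the mix of countries free to vary with age. If the strongest country supplied most of the oldest volunteers, the fitted curve can treat that as strength being preserved. Being refitted, it can even climb above your national norm.

Start by plotting both predictions across your patients' ages and body sizes, for each sex, and look for crossings. Then multiply each archived percentage by old prediction / new prediction. Scores drop wherever the international curve is higher.

For repeat visits, also compare 100 × [P(age) − P(age + 1)] / P(age), with P as predicted grip. A flatter reference can make ordinary weakening look excessive.

Ask the vendor for counts by age band. Each country's share is its weight × count over the band's weighted total, and trending shares are a warning. Lastly, rescore against a fixed average of the four old norms and report both if conclusions change. These checks won't establish which norm is clinically better.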